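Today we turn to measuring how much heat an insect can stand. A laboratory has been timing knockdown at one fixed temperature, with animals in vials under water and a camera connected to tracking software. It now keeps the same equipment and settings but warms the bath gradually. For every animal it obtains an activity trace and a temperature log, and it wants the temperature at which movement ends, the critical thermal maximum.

These traces arise from changes between video frames, whether an insect caused them or a bubble did. The software subtracts the largest signal seen from motionless animals and calls whatever remains movement.

Two errors therefore compete. Lost twitches pull the endpoint earlier, while false detections push it later. The first can dominate at fixed temperature, by tens of minutes. Carry that threshold onto a ramp, however, and the sign can flip, probably because warming water creates artifacts after coma. Your thermal maximum is then inflated by the delay multiplied by the heating rate.

What should you do? Recalibrate for each species by taking dead insects through the entire ramp. Review any endpoint that trails well behind the collapse in activity. Above all, score a subset by eye in every assay type and treatment, and subtract those scores from the automated ones. Positive differences mean overestimation.

This reversal has not been established across rigs, and dry arenas or better filtering may escape it. Only your own comparison tells you which way your assay errs.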